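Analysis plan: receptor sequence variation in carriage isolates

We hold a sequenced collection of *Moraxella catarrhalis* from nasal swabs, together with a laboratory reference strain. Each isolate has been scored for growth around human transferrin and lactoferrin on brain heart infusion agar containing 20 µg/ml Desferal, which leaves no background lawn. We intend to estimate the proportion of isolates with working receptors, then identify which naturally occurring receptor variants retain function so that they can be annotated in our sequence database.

The existing transferrin scores will not enter the estimate unless their plate conditions are validated. At this concentration, cells lacking TbpA can grow as well as wild type despite a bare background. Counting such patches would inflate the proportion and label inactive variants as functional.

1. Calibration will come first. The reference strain and its tbpA and lbpA deletions will be tested at 10, 20, 30, 40 and 50 µg/ml Desferal. A concentration qualifies for a protein only if the matching deletion fails and the reference grows strongly. We anticipate about 30–50 µg/ml for transferrin and 20–50 for lactoferrin.

2. Each plate will receive 100 µl of unstarved, log-phase culture at OD600 0.05. Iron-loaded proteins will be applied directly as 5 µl spots at 50 mg/ml, beside buffer and non-host transferrin.

3. Isolates will be rescored comfortably above the lowest qualifying concentration, with the deletions in every batch. Growth of a deletion on its matching protein will trigger a repeat with more Desferal. If the deletions are unavailable, we will begin at 50 µg/ml and report receptor dependence as unverified.

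4. Growth will be measured as the OD600 of each patch in 1 ml of buffered saline, in six replicates. The reported proportion will be the number of isolates growing above the deletion control divided by the number tested in valid batches.

5. Before that count is finalized, negative isolates will be examined at both limits of the qualifying range on both proteins. Defects in accessory transporters such as CopB can abolish growth at the upper limit. Residual growth at the lower limit, or impairment on both proteins, will be flagged as a possible indirect effect. No variant will be annotated as inactive without complementation.

6. The anticipated ranges derive from visual scores in a single genetic background and may not transfer. We will repeat the calibration with receptor deletions in representative isolates, and mark annotations in unchecked lineages as provisional.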